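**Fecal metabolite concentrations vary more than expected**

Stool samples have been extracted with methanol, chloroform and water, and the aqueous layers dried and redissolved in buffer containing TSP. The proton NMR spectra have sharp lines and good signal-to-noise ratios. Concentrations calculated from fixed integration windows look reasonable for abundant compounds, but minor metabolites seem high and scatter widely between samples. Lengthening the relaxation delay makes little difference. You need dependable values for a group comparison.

Such data can arise when extraction leaves material, probably macromolecules, that produces broad signal at 1–5 ppm. Each window counts this variable background as metabolite, inflating weak peaks most. Sharp TSP does not exclude it, and neither normalization nor linear baseline correction removes it.

**Diagnosis.** Overlay equally scaled spectra and magnify that region. Baselines that fan apart need attention, while flat, consistent ones do not.

**Preferred remedy.** Prepare fecal water and pass it through 3 kDa filters, rinsed ten times to remove glycerol, at 14,000 × g for 30 minutes at 4 °C.

**Alternative remedy.**

1. Ultrafilter matched aliquots from each group as references.
2. From every point of each phased, unfiltered spectrum, subtract the minimum within 175 Hz on either side.
3. Subtract the mean of the result's first sixteenth, which must be signal-free.
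4. Try other widths, and apply the one best matching the reference baselines to all samples.
5. Exclude the widened water region, confirm that fanning has gone, and reintegrate.

Evidence for accuracy is limited, so verify important concentrations by standard addition.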